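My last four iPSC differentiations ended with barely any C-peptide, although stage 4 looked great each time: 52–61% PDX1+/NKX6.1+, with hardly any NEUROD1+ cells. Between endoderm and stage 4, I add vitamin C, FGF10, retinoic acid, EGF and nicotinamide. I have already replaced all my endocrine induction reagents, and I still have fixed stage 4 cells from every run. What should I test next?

Go back to those fixed cells. Nothing you add inhibits BMP, so your progenitors could be partly intestinal despite those reassuring numbers. Restain for PDX1, NKX6.1 and CDX2 simultaneously, and calculate triple-positives as a share of double-positives. If many co-express, run your usual protocol beside one containing 50 ng/mL Noggin continuously over stages 2–4, then induce both identically. Rescue isn't assured in your line, so judge it by C-peptide+/NKX6.1+ cells. Losing CDX2 is insufficient: a stage 2 pulse of LDN193189 can achieve that and leave endocrine yield just as poor.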